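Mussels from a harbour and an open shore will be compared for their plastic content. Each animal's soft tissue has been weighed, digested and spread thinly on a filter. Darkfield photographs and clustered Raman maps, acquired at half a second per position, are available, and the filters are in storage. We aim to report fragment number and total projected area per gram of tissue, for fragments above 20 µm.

Fragments will be outlined on the photographs, using thresholds verified against hand-annotated fields. We will return to each fragment for a 20 s spectrum, taken centrally and well inside the material. The count and summed optical area of library-matched plastics will then be divided by tissue mass.

The existing maps could miss roughly half the fragments and two thirds of the area, since noisy spectra, especially along borders, escape assignment. That shortfall is not established for every setup, so we will measure ours by comparing both approaches on identical fields.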